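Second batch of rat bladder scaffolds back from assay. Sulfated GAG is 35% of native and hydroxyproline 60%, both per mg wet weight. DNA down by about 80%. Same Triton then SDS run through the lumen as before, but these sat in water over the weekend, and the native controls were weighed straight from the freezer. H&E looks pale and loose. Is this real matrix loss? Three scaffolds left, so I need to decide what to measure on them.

Some of it is probably real, but these numbers can't tell you how much, because the wet weights aren't comparable. Scaffolds swell over a weekend in water, while frozen native tissue may have lost moisture. Triton and SDS remove little collagen from a freely draining bladder, so unless yours ballooned during the run, hydroxyproline at 60% most likely reflects about 1.7 times as much wet weight per unit of collagen. That would also explain the loose H&E, and losing muscle cytoplasm makes it pale.

Using hydroxyproline as the reference, GAG retention is about 58%, a believable loss after SDS and a long soak. The same correction leaves about a third of the native DNA, so incomplete decellularization may be your bigger problem.

Assuming the remaining three had the same soak, cut each lengthwise into a half and two quarters. Blot and weigh the half, freeze-dry it to constant weight, and reweigh, ideally on a balance reading to 0.01 mg. Treat three native samples identically after a brief PBS rinse. Digest in papain overnight at 60 to 65°C, then run DMMB, PicoGreen and, after acid hydrolysis, hydroxyproline from that one digest. Residual SDS interferes with both dye assays, so include a spiked sample. Fix one quarter for DAPI, Alcian blue and picrosirius red, and freeze the other in reserve.

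If hydroxyproline per dry weight is at or above native, swelling explains the drop. It should normally rise as cell protein leaves, so a value still below native suggests real damage, most likely from distension during perfusion or microbial growth during the soak. Look for a thinned wall with broken fibers, or bacteria on the sections. If you recorded whole bladder weights, calculate hydroxyproline per bladder today, since that sidesteps swelling.

For the next batch, hold scaffolds in PBS with antibiotics at 4°C. If the bladders stay full while draining through the urethra, cut off the apex so fluid leaves freely, since sustained filling can thin the wall, cost collagen and GAG, and leave more DNA behind. If DNA still exceeds 50 ng per mg dry weight, add DNase at about 50 U/mL with magnesium for a few hours at 37°C after thorough washing, since more SDS would cost more GAG.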